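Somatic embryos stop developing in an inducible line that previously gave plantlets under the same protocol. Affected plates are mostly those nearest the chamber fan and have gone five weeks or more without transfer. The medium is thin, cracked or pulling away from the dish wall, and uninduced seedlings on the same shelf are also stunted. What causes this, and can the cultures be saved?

The plates are almost certainly drying out. Fan airflow over five weeks removes enough water to shrink the gel and concentrate its salts and sugar, and the stunted uninduced seedlings point to the conditions rather than the construct. Nutrient depletion probably adds to the stress.

Many cultures should be recoverable. Move firm cream or green embryos today to fresh medium for their stage, leaving out the inducer if induction is complete. Transfer small clumps, softening stuck ones with sterile liquid medium, and discard brown, collapsed or contaminated tissue. Flooding the old plates is a poor substitute because the medium is spent. Keep the light low for a few days and expect growth within two or three weeks. Start a fresh induction now as insurance.

To prevent a repeat, pour 30 to 35 mL per deep 90 mm dish, transfer every two to three weeks, and keep plates away from the fan or in a loosely lidded clear box. Micropore tape loses water faster than Parafilm, so shielding matters more if you use it.

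To confirm the cause and find safe positions, weigh sealed plates of medium weekly beside the fan and elsewhere. If fresh seedlings remain stunted on plates that hold their weight, check the shelf temperature with a logger, then the medium batch.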